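An embryologist would naturally assume that staining leaves cells where they were. Yet macrophages lining the fluid cavities of the embryonic mouse brain have no tissue around them, and come adrift during preparation, so surface counts read low.

Chemists measuring how ionic liquids wet thin carbon coatings meet similar trouble. Large doses can shift the carbon, leaving droplets on the support beneath. In both cases, something weakly held moves before it is measured.

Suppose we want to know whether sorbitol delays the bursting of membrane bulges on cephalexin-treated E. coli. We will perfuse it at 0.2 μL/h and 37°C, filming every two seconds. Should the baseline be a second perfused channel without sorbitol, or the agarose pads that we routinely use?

A bulge is another exposed object with a slight hold, and moving liquid can carry it off its cell. Unlike a lost macrophage, it may then inflate the result: growth drives rupture, and detached bulges stop growing and persist. Against pads, sorbitol would get credit for any delay due to flow.

Choose the second channel. Even gentle perfusion can lengthen bulge lifetimes, probably partly through detachment, so match the device, rate, drug and medium switch. Score detachment as its own outcome whenever a gap opens or a bulge moves independently. Damaged carbon can simply be excluded, but dropping detached bulges biases the data, since long-lived ones have more chances to separate. Report each channel's detached fraction, and its lifetimes with and without them.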